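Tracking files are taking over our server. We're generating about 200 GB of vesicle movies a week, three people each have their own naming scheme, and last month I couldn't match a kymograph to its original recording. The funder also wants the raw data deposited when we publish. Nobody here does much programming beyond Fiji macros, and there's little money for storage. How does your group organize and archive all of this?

I'd give every recording a permanent ID, keep one untouched raw copy with a backup, and move finished work off the server. You're producing about 10 TB a year, which is manageable without programming.

Use IDs such as 20250314_AB_003, for date, initials and recording number, and start every derived filename with that ID. Give each experiment a folder containing raw and analysis subfolders, and make raw read-only. Keep one shared spreadsheet with a row per recording, listing sample, treatment, frame interval, pixel size and storage location. Start with new data, and only catalogue older files as you need them for papers, since renaming can break links.

For kymographs, have everyone use one Fiji macro that reads the movie's name and saves the kymograph and its line ROI under that ID. You can then always find the source and redraw it.

Next, see what is actually filling the server. Track coordinates are tiny, so the bulk is probably duplicated, converted or filtered movies. Keep the raw files, ROIs, track tables, settings and macros, and delete intermediates you can regenerate. Cropping the camera field at acquisition and using lossless compression will also help, but never archive as JPEG or MP4.

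Ask your IT department or library about archival storage first, as it is often subsidized. Otherwise, keep about three months on the server and copy older work to pairs of large hard drives stored in different buildings, which costs very roughly $500 a year at your rate. Verify the copies with a checksum tool before deleting anything, and test them yearly. Put one person in charge of a monthly transfer. OMERO is a good alternative if your institution already hosts it, but I wouldn't run it yourselves.

For publication, the BioImage Archive is free and takes large datasets, while Zenodo suits those under about 50 GB. Look at the archive's metadata requirements now and use them as spreadsheet columns, and check whether your funder wants everything or only the recordings behind the paper.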